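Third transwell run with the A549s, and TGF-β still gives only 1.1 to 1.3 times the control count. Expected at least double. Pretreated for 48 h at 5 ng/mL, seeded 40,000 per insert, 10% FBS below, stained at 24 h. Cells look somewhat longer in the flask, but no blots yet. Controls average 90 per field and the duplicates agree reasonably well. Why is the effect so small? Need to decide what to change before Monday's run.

My best bet is that 10% FBS over 24 hours drives the controls hard enough to mask the effect. TGF-β also slows A549 proliferation, so controls gain more from division during the assay. The elongation suggests your cytokine is active, though the response could be partial.

On Monday, compare control and treated cells over both 2% and 10% FBS, in duplicate, and stop at about 16 hours. Starve overnight in 0.5% serum, seed equal viable counts in serum-free medium, and keep TGF-β in both chambers for the treated group, since withdrawal may weaken the effect. Plate the same suspensions in ordinary wells to check cell numbers at the endpoint. A larger ratio at 2% would point to serum masking.

The next possibility is incomplete EMT. Lyse leftover cells and blot for E-cadherin loss and increased vimentin or N-cadherin. If those barely move, use a fresh aliquot, reconstituted as directed with carrier protein, and pretreat subconfluent cells for 72 hours in low serum. Phospho-SMAD2 after an hour's treatment is the quickest check of activity.

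If the markers shift well but migration stays at 1.2-fold, that may be the real effect in your cells. I'd then try Matrigel invasion, which may separate the groups better.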